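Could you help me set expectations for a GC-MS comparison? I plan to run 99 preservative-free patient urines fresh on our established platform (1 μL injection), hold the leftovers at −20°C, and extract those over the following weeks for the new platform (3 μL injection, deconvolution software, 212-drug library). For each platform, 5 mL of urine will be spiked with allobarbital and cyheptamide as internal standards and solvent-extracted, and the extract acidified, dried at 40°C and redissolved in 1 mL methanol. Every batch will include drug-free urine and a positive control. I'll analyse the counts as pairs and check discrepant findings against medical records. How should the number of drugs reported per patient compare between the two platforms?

The new platform receives three times as much extract, which should bring some weak peaks above the detection limit. Deconvolution also recovers spectra from drugs that overlap with each other or with urine components. Both changes favour more identifications, provided the library covers the drugs your patients take.

Only the new platform gets stored urine, so could that create the difference? Most drugs in such a screen are stable for weeks at −20°C, where bacterial activity is effectively stopped. Small losses of labile compounds would work against the new platform, and too little parent drug should be released from conjugates to raise counts appreciably. Separate extractions may flip a few borderline findings, but with the same procedure these should go both ways across 99 pairs. Neither is a likely source of a consistent gain.

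Expect the new platform to report more drugs per patient on average. Many pairs will tie and a few will favour the established platform, with the extra findings mainly being low-concentration or co-eluting drugs.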